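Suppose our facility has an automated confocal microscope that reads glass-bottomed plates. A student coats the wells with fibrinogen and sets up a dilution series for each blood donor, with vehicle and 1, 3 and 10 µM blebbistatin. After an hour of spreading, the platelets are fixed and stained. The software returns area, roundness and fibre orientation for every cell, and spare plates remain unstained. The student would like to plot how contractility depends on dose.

Platelet shape and platelet force respond over different dose ranges. Force is roughly halved by about 1 µM blebbistatin, whereas outline and alignment hold until the mid-teens of micromolar. Little myosin activity seems necessary to assemble normal-looking structures. Our student's whole series therefore sits on the flat part of the shape curve, however many cells the instrument collects.

The useful signal is how tightly those structures are packed, and that calls for different microscopes. Prepare duplicate samples at each dose on glass suitable for super-resolution.

Take one set to the STED, labelled with phalloidin and for myosin IIA, and use roughly 20 nm pixels. Across each actin bundle, draw a perpendicular line and calculate background-subtracted integrated intensity divided by width, always defining width as full width at half maximum. Segment myosin with a common threshold and find each cell's median cluster intensity. Both numbers should drop below vehicle.

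Label the other set for vinculin with Alexa Fluor 647 and perform STORM. Group localisations within adhesions by DBSCAN. Begin at 17 nm and 15 points, check those choices against control precision and background, then freeze them and test neighbouring values. Tabulate clusters per adhesion area, their area, their localisation count, and count divided by area. Loosening appears as bigger, less dense clusters, even though adhesion length hardly changes.

Process a donor's entire series together, under the same acquisition settings and blinking correction. Pick regions from coded samples, about 20 to 50 cells per dose. Reduce the values to cells and then donors, pairing every dose with its own vehicle. Plot adhesion length, alignment and area alongside as controls.

Do not label the new axis "force". Packing is an indirect, lightly tested indicator, and it need not scale with dose. Pilot the series, and check it against traction on microposts.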